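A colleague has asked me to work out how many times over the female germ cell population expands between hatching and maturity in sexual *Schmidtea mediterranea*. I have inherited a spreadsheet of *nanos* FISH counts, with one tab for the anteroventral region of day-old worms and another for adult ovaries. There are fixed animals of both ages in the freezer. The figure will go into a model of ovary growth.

The natural move is to divide the adult mean by the hatchling mean, but that assumes both tabs count the same kind of cell. In adult ovaries, most *nanos* cells are germ cells. Next to the hatchling brain, around six in ten have no *piwi-1* and are likely somatic. With that swollen starting number, I would understate the expansion by a factor of roughly 2.5.

So the denominator comes first. I'll probe the stored hatchlings for *nanos* and *piwi-1*, add DAPI, and find the fraction of anteroventral *nanos* cells with both signals around one nucleus, slice by slice. Neoblasts at that depth must stain well before I believe a negative. Switching to *klf4l* would drop nearly half my starting germ cells and exaggerate growth.

Then expansion = adult mean / (hatchling mean × coexpressing fraction), with uncertainty estimated across animals. Meanwhile I can use 0.4, flagged as provisional because it is not widely verified. That factor stays off the adult tab. There I need to confirm that scoring stayed within the ovaries, since yolk progenitors express all three genes.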